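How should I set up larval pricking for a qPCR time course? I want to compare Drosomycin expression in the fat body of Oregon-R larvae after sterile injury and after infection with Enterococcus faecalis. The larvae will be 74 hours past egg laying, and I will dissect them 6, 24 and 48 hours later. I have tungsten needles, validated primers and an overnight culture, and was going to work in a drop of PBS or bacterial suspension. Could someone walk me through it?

Do the pricking under mineral oil. A larva's body is pressurized, and when you puncture an early third instar in PBS, gut and fat body regularly burst out. You lose animals and damage the very tissue you plan to dissect. Expect the same in bacterial suspension, even with a fine needle and steady hands.

1. Stack about eight sheets of parafilm and pipette 50 µL of mineral oil on top.
2. Rinse the larvae. Briefly dip the infection group in E. faecalis at an OD600 of 10 in PBS. This coating still infects under oil.
3. Move them into the pool. Put sterile injury and unwounded groups straight into their own clean oil.
4. With the site submerged, prick the side of abdominal segment 7 or 8 using a tungsten tip of about 1 µm.
5. Leave all three groups in oil on ice for ten minutes. Chilling probably reduces contractions while sealing begins.
6. Return them to fresh food. At dissection, accept pricked larvae only if the site has a melanized clot.

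Run a pilot first, counting protruding organs after the ice and survivors the next day. Discard any larva with tissue outside. If that happens often, check oil coverage, then needle depth. The case for oil comes from bench experience without measured rates, its mechanism is untested, and the volume, padding and timing are simply working values, so let your own counts set the batch size.

Collect both controls at all three time points, because sterile injury also activates immune signaling. For that reason, Drosomycin induction cannot prove infection. Measure bacterial 16S rRNA against a host reference transcript, and compare it with uninfected larvae to allow for gut flora.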